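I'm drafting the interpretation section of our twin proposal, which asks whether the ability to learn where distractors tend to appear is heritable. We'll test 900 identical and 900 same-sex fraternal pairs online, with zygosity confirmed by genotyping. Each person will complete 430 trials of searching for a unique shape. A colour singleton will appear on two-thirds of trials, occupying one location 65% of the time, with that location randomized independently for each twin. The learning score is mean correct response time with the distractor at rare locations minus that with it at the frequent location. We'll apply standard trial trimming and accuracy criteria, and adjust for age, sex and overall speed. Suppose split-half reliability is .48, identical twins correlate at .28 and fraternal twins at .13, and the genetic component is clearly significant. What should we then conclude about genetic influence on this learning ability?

Your correlations imply that a little under 30% of the variation in the score is genetic, with little sign of a shared environmental contribution. The modest reliability doesn't undermine that, since random error lowers twin correlations. Genotyping removes doubt about zygosity, and randomizing the location separately makes a shared preference for one part of the screen an unlikely explanation.

The harder question is what makes one person's score larger than another's. The score measures how much distraction is avoided at the frequent location, so it depends on how much distraction there was to avoid. Suppose two people both learn to halve the cost of the singleton. If one starts with a cost of 120 milliseconds and the other with 40, their scores will be 60 and 20 despite equal proportional learning. Heritable susceptibility to capture could therefore produce your pattern even if learning itself had no genetic variation. Adjusting for overall speed doesn't resolve this, because equally fast people can differ in distractibility.

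Repetition offers another route. A distractor at the frequent location will follow one in the same place on about 43% of its appearances, whereas this will seldom happen at a rare location. Any brief benefit from having just ignored that place enters your score, and it too could be heritable. Ordinary trimming leaves it in. Correcting for reliability would raise the heritability estimate to around .6, but would not tell you which ingredient was responsible.

I would write that the result shows modest genetic influence on the reduction in interference at the frequent location, under the usual twin assumptions, without by itself establishing that learning ability is heritable. I am confident of that limit, though I can't tell how much the alternatives will contribute. To support the stronger claim, plan to recompute the score without immediate location repeats, and to model it jointly with capture, measured as the cost of rare-location distractors relative to no distractor, using separate trials so that the measures don't share noise. Genetic variance that remains specific to the score would be reasonable evidence of an influence on learning.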